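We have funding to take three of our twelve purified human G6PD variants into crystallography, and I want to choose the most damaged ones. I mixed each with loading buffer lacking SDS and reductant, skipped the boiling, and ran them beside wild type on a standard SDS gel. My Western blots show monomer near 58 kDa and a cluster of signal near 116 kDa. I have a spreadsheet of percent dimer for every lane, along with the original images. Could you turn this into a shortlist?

Go back to the images first, because picking the variants with the least dimer could exclude the ones you want. On this partially native gel, active wild type falls apart to roughly 70% monomer. Variants with impaired structural NADP+ binding persist as a slower, dysfunctional dimer that has an obstructed substrate pocket and cannot form tetramers. Your shortlist should favor excess slow dimer.

1. Make sure all proteins were incubated identically, since buffer and ligands shift assembly. For repeats, use 850 nM protein in 50 mM Tris (pH 7.4) and 150 mM NaCl for 30 minutes at 23 °C. Include wild type and, ideally, the defective control K403Q.
2. Resolve the 116 kDa cluster, which can hold three bands. Draw separate boxes for top, middle and bottom dimer, and a fourth for monomer. This step matters most, because your pooled percentage hides the slow species.
3. Subtract background and divide each intensity by the sum of all four in its lane.
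4. Compare each fraction with wild type over at least three independent runs, using one-way ANOVA with Dunnett's test.
5. Flag variants with more top dimer and less monomer. Provisionally treat those with the most top dimer as worst, though evidence for a graded relationship is thin.
6. Leave variants resembling wild type tied until you have specific activity and thermostability data. A normal lane can hide a defect.
7. Check that the mobility difference vanishes on fully denaturing SDS-PAGE. Confirm flagged variants by activity and size-exclusion chromatography, looking for lost tetramer, since gel fractions are not solution populations.

Send forward the three confirmed variants with the greatest impairment. Results from other labs are mixed, so verify that K403Q and wild type differ on your blots before committing the money. The link between slow migration and structural distortion is also inferred, so describe it that way in your proposal.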